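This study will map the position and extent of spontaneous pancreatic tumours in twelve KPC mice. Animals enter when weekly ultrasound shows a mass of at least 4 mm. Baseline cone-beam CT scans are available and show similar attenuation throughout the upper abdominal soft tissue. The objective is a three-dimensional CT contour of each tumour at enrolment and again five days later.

Contours will be drawn on scans acquired 24 hours after intravenous Fenestra LC, given at the supplier's dose. Although designed for liver, this agent builds up slowly in KPC tumours despite their fibrosis and limited blood supply. Earlier imaging mainly displays vessels, so absent enhancement at one hour will not count as failure.

Acquisition will use 60 kV, 0.8 mA and 1440 projections, with roughly 6 cGy logged per scan. Readers will seek a heterogeneous mass spanning kidney to liver intensity and will distinguish it from liver and spleen by morphology and location. Weakly enhanced regions will be included manually, because thresholding could truncate the tumour.

Follow-up falls six days after injection, when enhancement is expected to remain, mostly peripherally. Reinjection will be considered only after residual contrast has been reviewed.

Because existing evidence is limited and qualitative, no detection rate is assumed. The first few animals will be checked against ultrasound before enrolment continues, and excised tumours will be scanned alongside liver, spleen and kidney. Contours may include adjacent diseased pancreas.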